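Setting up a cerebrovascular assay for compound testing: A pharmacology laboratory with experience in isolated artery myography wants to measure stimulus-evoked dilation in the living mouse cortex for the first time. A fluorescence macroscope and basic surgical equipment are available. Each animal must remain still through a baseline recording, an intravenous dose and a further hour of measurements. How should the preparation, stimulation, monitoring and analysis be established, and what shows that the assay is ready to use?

I would measure whisker-evoked pial artery dilation over barrel cortex under light anaesthesia or sedation that keeps mice still while preserving responses. Implant a headplate and a 3 to 4 mm glass window, centred about 1.5 mm posterior and 3 mm lateral to bregma, and allow two to three weeks' recovery with analgesia. Thinned skull is an easier alternative, though less sharp.

Place a tail vein catheter under brief isoflurane, then maintain about 1%, which usually delays but preserves dilation. Above roughly 1.5%, resting arteries widen and responses can shrink. Omit chlorprothixene premedication, which can nearly abolish dilation despite normal-looking neuronal responses. These effects vary between preparations, so pilot your regimen. Alternatively, with veterinary approval, start medetomidine at about 0.3 mg/kg subcutaneously, then infuse 0.6 mg/kg/h with isoflurane at 0.5% or less, and reverse with atipamezole afterwards. Either way, wait about 30 minutes for diameter to stabilise. Hold temperature at 37°C and monitor breathing, heart rate and oxygen saturation. Measure blood pressure and gases in a pilot group, because systemic effects can mimic cerebrovascular ones. For adrenergic compounds, avoid medetomidine and consider terminal urethane with alpha-chloralose or habituated awake mice.

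Inject 50 µl of 2.5% high molecular weight FITC-dextran and image at 5 to 10 frames per second, ideally at 1 to 2 µm per pixel, without saturation. Deflect the contralateral whiskers at 5 Hz for 5 to 10 seconds, once a minute. Record two ten-trial baseline blocks, dose slowly at no more than 5 ml/kg, and repeat blocks every 15 minutes.

Register the frames and measure full width at half maximum across preselected arterial segments, setting the peak search window from your pilot traces. Report both resting diameter and percentage dilation, since, as in myography, a relaxed artery has less room to respond. Randomise, analyse blind and treat the mouse as the experimental unit.

The assay is ready when about five or six mice show repeatable dilations, typically 5 to 15%, that are absent in sham trials and stay within roughly 20% of their initial amplitude for an hour after vehicle. Confirm dilator reserve with 5% CO2 and sensitivity with a reference inhibitor such as L-NNA, then use the vehicle variability to set group sizes.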